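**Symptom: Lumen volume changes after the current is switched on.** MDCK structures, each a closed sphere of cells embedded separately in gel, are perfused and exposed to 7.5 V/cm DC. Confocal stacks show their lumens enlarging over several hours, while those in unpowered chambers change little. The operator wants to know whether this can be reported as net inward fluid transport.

**Diagnosis:** These are separate cysts in gel, with no attached monolayer. Volume can give the wrong sign in domes, where the field makes the surrounding sheet migrate and probably disrupts the rim. Domes therefore need their migration stalled before transport is inferred. These cysts have neither a surrounding sheet nor a rim sealed to the dish, so the ordinary reading holds and no migration inhibitor is needed.

**Action:** Quantify the swelling as usual.

1. Run stimulated and sham chambers with matching gel, medium, temperature and perfusion, so that the field is the only difference.
2. Record one hour of baseline, four hours of stimulation and three hours of recovery. Stay near 7.5 V/cm, because cysts often burst around 10 V/cm.
3. Take 1 µm confocal slices through each lumen at least every ten minutes. Leave room in the stack for volume to increase as much as roughly threefold.
4. Segment each lumen and divide its volume by its own baseline, so that large and small cysts can be compared.
5. Inspect any abrupt collapse for a ruptured wall, and report burst cysts separately. Fluid lost through a tear does not indicate outward transport.
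6. Compare the stimulated curves with the shams across independent cultures. Swelling beyond the sham level indicates net fluid entry caused by the field.
7. To test dependence on ion transport, repeat with ouabain, bumetanide or a CFTR inhibitor, each with its own treated sham. Expect less swelling.

**Reporting:** State that the field drives net fluid movement into the lumen. Ions may crowd at the outer surface, cross the wall and draw water after them, but that explanation rests on modeling, and volume curves alone do not establish it.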